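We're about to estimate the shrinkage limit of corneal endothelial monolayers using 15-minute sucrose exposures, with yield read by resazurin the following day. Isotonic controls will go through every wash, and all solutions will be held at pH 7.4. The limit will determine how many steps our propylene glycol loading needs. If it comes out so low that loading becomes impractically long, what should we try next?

Ordinary washing losses would be the usual suspect, but your controls already account for those.

Before redesigning anything, consider that the whole estimate would rest on one way of withdrawing water. A reagent chosen as inert can still contribute harm, which then gets recorded as sensitivity to the physical change. Your sucrose curve could thus make the cells look less able to shrink than they are, and lead you to abandon a workable loading scheme.

NaCl, although often avoided for fear of ionic injury, can be less damaging to endothelial monolayers than sucrose at the same nominal osmolality. The mechanism is unresolved and labs have had mixed results, so your next experiment should establish whether it happens in yours.

Run the two together in a common buffer, from 500 to 4000 mOsm/kg in steps of 500. Calculate per kilogram of water and use an osmometer, because treating sucrose as ideal overshoots the top level by roughly 30%. Correcting such an error might itself raise your limit. If the curves coincide, accept the constraint. If salt looks kinder, look for detachment in the sugar wells, but don't simply adopt the higher figure. Keep to an osmolality below the appreciable decline of both curves, and confirm it with the entire propylene glycol protocol.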